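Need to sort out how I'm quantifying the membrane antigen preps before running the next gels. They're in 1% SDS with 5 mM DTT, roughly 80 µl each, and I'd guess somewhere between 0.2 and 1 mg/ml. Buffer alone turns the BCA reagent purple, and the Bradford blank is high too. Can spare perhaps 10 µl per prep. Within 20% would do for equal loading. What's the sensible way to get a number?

I'd quantify them on a gel, which tolerates both the DTT that turns your BCA purple and the SDS that upsets your Bradford.

Run 1 and 4 µl of each prep beside 0.25, 0.5, 1, 2 and 4 µg of BSA in the same buffer. Stop once the samples are about 1 cm into the resolving gel, so each forms a compact zone. Stain with colloidal Coomassie, image without saturation, and integrate each whole zone after subtracting background. Use whichever loading falls within the linear range. That costs 5 µl and should match preps within about 20%, although the absolute values are BSA equivalents. Warm samples at 37°C for 20 to 30 minutes, since boiling can aggregate membrane proteins.

If you'll do this often, a reducing-agent-compatible BCA kit in microplate format is more convenient, though 5 mM DTT is at its limit and it uses nearly your whole allowance. The Pierce 660 nm assay also works with its ionic detergent compatibility reagent added. For either, dilute the preps twofold and make the standards in matching buffer.

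Keep one prep as a reference across gels, and if you're blotting, use a total protein stain on the membrane to correct any remaining loading differences.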